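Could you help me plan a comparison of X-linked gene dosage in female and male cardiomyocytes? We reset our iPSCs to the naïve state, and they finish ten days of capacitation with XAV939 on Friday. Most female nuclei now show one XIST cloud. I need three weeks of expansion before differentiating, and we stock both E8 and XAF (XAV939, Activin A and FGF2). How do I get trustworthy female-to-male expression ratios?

Most people would reach for XAF to continue Wnt inhibition, but the inactive X erodes faster there, and reactivated genes would inflate your ratios. Bank cells on Friday, expand both sexes in E8, and differentiate as early as possible.

At banking and before differentiation, combine H3K27me3 staining with XIST and XACT RNA-FISH. Count female nuclei as eroded when both XIST and H3K27me3 domains are gone. Biallelic XACT alone can persist after fresh inactivation. Evidence for E8 is limited, so confirm silencing of your key genes by nascent RNA-FISH.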